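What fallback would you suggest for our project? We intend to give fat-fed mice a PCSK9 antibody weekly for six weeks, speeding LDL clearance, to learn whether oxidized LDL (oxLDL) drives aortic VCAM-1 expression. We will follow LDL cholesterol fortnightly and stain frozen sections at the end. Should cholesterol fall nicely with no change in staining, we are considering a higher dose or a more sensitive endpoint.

Both fallbacks assume that having fewer particles means having less of the damaged material on them. But that burden also depends on the damage per particle, and a rise there can cancel a fall in number without showing up in your monitoring.

You would be tracking the amount of LDL with its oxidation unobserved. The aorta might face undiminished oxLDL, in which case a finer endpoint would only make a false dismissal more convincing. When wild-type mice briefly receive the secretion blocker 4APP, LDL can halve while oxidation per unit nearly doubles, leaving the calculated total about where it began. Why is unknown. Faster clearance, fat feeding and longer dosing could all behave differently, so treat this as something to check.

Your next move should be to measure oxLDL per mL, which cholesterol cannot vouch for. Add EDTA and antioxidants to every scheduled bleed, and assay equal plasma volumes with the oxidized-phospholipid antibody E06, alongside anti-apoB to count particles. Judge depletion on the E06 result before any division by apoB. If it has clearly dropped relative to control mice, a better endpoint is worth trying. If it hasn't, go after oxidation as well, for instance in mice lacking the oxidase Nox2. Compare antibody with control within each genotype, and verify the oxLDL fall there too.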